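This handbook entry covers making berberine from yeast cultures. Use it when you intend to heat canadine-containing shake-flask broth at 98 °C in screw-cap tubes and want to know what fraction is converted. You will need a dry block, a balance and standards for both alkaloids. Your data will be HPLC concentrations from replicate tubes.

1. Assay unheated broth for canadine (S0) and berberine (P0) in molar units, because much of the final berberine may be there already.

2. Calibrate berberine up to S0 + P0, so that even full conversion stays in range.

3. Seal and weigh replicate aliquots with the same air headspace, to keep the tubes comparable.

4. Schedule about 36 hours of heating. Canadine is mostly gone after 4 hours, but stopping there leaves you with only about a quarter of the obtainable product.

5. For a new broth, collect tubes at 0, 4, 12, 24, 36 and 48 hours, since no exact plateau time is established. Reweigh them to correct for lost water.

6. From each berberine concentration P, calculate net yield as (P − P0)/S0. Never assume a value, because broths span roughly a third to 80%.

7. Stop when net berberine no longer climbs beyond replicate error over many hours. Only then count missing material as lost, because much of the early shortfall is recoverable.

8. Adopt the earliest time giving the maximum for subsequent batches.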